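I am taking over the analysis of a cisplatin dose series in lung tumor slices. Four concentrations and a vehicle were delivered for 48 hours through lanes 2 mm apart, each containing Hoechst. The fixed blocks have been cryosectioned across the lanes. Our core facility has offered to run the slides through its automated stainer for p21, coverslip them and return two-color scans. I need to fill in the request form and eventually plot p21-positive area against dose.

The request has to include a scan before the stainer. Its very first buffer step could spread Hoechst across all the nuclei, even in well-fixed tissue, and the finished scans might then give me no way to place the doses.

I will write: "Warm slides in a closed desiccant box and air-dry in the dark. Scan whole sections for Hoechst and tissue outline, dry and uncovered. Hold for my approval, then stain and rescan." I will approve once I see five bands about 2 mm apart on the delivery side. How fast the dye moves has not been measured, so a quick wet preview is no substitute. A spare scanned before and after buffer will show whether our tissue is affected.

I will match each pair of scans by contours and holes, ignoring p21, and carry the lane centers across from the dry one. My measurement strips will share one depth and one width, well above the alignment error. For each dose I will plot p21-positive area divided by tissue area, with the vehicle lane as the baseline, since the gaps may have received drug.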